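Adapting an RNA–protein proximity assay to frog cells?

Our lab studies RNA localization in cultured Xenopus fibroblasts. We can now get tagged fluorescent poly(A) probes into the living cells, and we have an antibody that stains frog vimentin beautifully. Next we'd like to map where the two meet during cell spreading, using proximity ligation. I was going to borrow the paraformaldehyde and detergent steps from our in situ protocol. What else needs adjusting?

Reconsider those borrowed steps first. An in situ protocol prepares RNA for later hybridization, whereas yours has hybridized already. You can therefore fix for vimentin, which tends to give more ligation signal after methanol and acetone than after paraformaldehyde, with no evident loss of probe. Making up the paraformaldehyde in cytoskeletal buffer won't close the gap, and beautiful staining won't reveal it.

Rest the cells in medium for 15 minutes after loading. Immerse the coverslips in −20 °C methanol for 10 minutes, move them to −20 °C acetone for 2 minutes, and give them three PBS washes. Begin your antibody titration two- to twentyfold more dilute than you use for staining.

This advice has a slim evidence base, so verify it in frog cells. Run the complete assay with each fixative on roughly 30 cells, twice, and score puncta per probe volume. For both, include untagged probes and cells whose vimentin has been disrupted. Try 6 mM acrylamide for 4 hours, checking that it works in your line. Adopt the preparation with the most signal above those controls, provided that probe volume and filament structure hold up.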